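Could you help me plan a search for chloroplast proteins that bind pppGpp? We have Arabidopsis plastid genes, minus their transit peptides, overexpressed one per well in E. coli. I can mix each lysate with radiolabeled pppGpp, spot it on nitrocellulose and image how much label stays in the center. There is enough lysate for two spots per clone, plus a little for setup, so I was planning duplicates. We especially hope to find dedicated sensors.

Give every clone one spot without competitor and one with 100 µM unlabeled GTP. Both E. coli and plastid GTP-binding proteins can capture your probe, raising the background and spread enough to hide a modest sensor. Duplicates would repeat that interference, whereas GTP should suppress it and spare selective binders.

First pilot empty vector, a GTPase and a known selective binder. GTP should lower the first two signals while leaving the third distinct. Titrate it if that fails.

For each spot, calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal. Within each plate and condition, excluding controls, calculate Z = (fraction bound − mean)/standard deviation. Advance anything above 2.5 in either pass, since GTP also removes real targets that bind both nucleotides.

Hits that persist or emerge with GTP are your sensor candidates. Inspect their raw fractions, then confirm them with purified-protein binding and competition curves. Evidence for the extra yield is thin, so check how many confirmed binders came only from the GTP pass.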